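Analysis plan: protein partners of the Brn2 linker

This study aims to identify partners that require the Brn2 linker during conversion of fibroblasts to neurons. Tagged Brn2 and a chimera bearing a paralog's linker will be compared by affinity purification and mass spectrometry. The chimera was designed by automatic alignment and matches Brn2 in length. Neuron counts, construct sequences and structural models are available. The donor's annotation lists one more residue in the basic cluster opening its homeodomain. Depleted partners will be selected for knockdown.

Junctions will be audited before any purification. Preserving length may have placed the donor's first cluster residue in the linker. That could alter DNA binding and deplete chromatin partners, sending the knockdowns after the wrong proteins.

1. We will mark the full arginine and lysine run in each parent, including residues ahead of the formal homeodomain boundary.
2. We will anchor the runs at both ends and open a gap within the shorter.
3. The donor segment will start after the upstream domain's last structurally equivalent residue and stop just before the donor's run. Brn2 will resume with its whole run, regardless of final length.
4. We will read both junctions and confirm that the cluster has Brn2's sequence, length and charge.

If the existing chimera carries the extra residue, both versions will be purified alongside wild type at matched expression. Partners will qualify for knockdown only if depleted in both.

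This precaution rests on one paralog pair in pluripotency reprogramming, and whether charge or spacing matters is unresolved. If our versions disagree, a neutral residue at that position will help distinguish the two.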